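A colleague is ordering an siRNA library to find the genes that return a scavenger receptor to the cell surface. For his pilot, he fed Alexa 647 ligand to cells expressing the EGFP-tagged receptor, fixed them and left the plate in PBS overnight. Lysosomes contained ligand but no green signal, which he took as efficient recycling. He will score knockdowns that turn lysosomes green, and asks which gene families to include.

The gene list should wait, because the pilot has not established recycling. EGFP loses over nine tenths of its brightness at lysosomal pH, while Alexa 647 keeps shining. A night in PBS after fixation cannot be trusted to restore it. His receptor may already be reaching lysosomes, in which case the screen could reward knockdowns that merely disturb acidification.

He should repeat the pilot with lysosomes marked by fixable dextran, including untransfected and ligand-free wells. After fixation, half the wells should receive 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. He should then image everything in neutral buffer at one exposure and compare background-corrected GFP within the dextran spots. Support for this unmasking is limited and its mechanism is unconfirmed, so his own wells must decide.

If saponin brings out green lysosomes, the tag is delivered without any knockdown, and the screen needs a new premise. If they stay dark, he should try receptor antibody staining and lysosomal protease inhibitors before buying a recycling library.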